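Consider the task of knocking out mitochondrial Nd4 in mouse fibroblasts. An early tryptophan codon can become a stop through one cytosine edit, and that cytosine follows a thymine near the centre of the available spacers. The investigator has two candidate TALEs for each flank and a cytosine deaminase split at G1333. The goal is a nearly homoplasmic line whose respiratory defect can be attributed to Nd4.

Attach G1333-C to the TALE recognizing the strand opposite the target cytosine, and G1333-N to the TALE recognizing the strand that carries it. Nd4 has its coding sequence on the light strand, and tryptophan stops require a noncoding-strand edit. The cytosine is thus on the heavy strand, and G1333-C goes on the light-strand TALE.

Although the halves look interchangeable, their placement influences which strand is edited. Reversing them can make an excellent site seem poor. Support for this default comes from a single mouse line and does not extend to G1397 splits, zinc fingers or spacer-edge targets. Verify it against the reciprocal in sorted cells after one week.

Next, compare all four TALE pairings in the better orientation by whole-mtDNA sequencing, penalizing off-target sites above 5% heteroplasmy. Allow about four rounds to approach homoplasmy.

When mean non-target C-to-T frequency is several times the untreated value, lower expression. A hammerhead ribozyme before the polyadenylation signal, a T2A link between monomers, or both can bring it to about background, possibly at some cost in target editing.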